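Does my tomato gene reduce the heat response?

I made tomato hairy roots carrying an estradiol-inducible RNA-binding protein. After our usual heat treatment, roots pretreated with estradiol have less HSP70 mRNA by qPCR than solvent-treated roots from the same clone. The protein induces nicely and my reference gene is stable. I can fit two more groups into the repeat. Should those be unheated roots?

Spend them on heated empty-vector roots, with and without estradiol. Your comparison changes the steroid and the protein together, and estradiol itself can dampen some Arabidopsis stress markers. Evidence is thin and tomato may differ, which these controls will reveal.

Run all four groups together. Using y = Ct(reference) − Ct(HSP70), calculate estradiol minus solvent for each genotype, then subtract the empty-vector difference from your clone's difference. Report that interaction and its confidence interval from a two-way ANOVA. Equal drops give no support for your gene. Add unheated roots later to measure induction over baseline.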